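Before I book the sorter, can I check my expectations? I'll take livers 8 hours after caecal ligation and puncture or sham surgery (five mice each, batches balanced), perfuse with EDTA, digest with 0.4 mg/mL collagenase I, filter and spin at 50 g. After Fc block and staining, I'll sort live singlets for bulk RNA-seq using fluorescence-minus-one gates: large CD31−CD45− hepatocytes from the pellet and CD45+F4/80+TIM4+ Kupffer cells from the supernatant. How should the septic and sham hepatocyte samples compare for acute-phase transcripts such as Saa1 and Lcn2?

Let's start with the biology. Eight hours after caecal ligation and puncture, IL-6, IL-1 and TNF are driving hepatocytes hard, and Saa1 and Lcn2 are among their most inducible transcripts. Sham surgery also triggers an acute-phase response, so our baseline will be raised. It would have to approach the septic response to hide the difference, and continuing peritonitis should be the considerably stronger stimulus.

Now let's look at who else enters our gate. Cholangiocytes are also CD31−CD45− and can express Lcn2. However, they make up only a few percent of liver cells, mostly stay in the supernatant at 50 g or on the filter as duct fragments, and are much smaller than the cells we are gating. They would need to supply a large share of the RNA to alter the comparison, which is implausible beside RNA-rich hepatocytes. We can confirm that with Krt19 and Epcam reads.

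So we should expect both Saa1 and Lcn2 to be clearly higher in septic hepatocytes, roughly severalfold to tens of times above sham, depending on how strongly the shams respond. Saa1 may show the smaller ratio because surgery alone induces it well. We can go ahead and book the sorter.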